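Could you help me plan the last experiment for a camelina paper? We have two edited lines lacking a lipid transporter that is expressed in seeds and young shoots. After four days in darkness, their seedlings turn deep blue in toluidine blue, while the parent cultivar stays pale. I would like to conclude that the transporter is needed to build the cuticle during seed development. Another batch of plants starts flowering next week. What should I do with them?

Stain embryos dissected when they fill the seed but have not dried. Your blue seedlings could come from sound embryos whose barrier failed after germination.

Tag flowers and stain the parent at successive ages first, because camelina needs its own calibration. Normal Arabidopsis embryos only begin excluding dye around mid torpedo, well after their cuticle looks continuous, so early sampling hides differences.

Then immerse uninjured, stage-matched embryos in 0.05% toluidine blue with 0.4% Tween 20 for one minute and rinse five times. Blue edited embryos beside pale parental ones would support your conclusion.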